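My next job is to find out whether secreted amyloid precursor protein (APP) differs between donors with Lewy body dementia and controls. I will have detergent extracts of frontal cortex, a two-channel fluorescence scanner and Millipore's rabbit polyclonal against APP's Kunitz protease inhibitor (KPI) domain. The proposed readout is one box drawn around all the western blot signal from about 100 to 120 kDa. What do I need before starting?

That box is the first thing I need to change. In human frontal cortex detergent extracts, this antibody picks up an unidentified band near 100 kDa. Only the band near 120 kDa lines up with the cleaved forms, sAPPα and sAPPβ, so one box would count an unknown protein as secreted APP.

I'll start with two extracts, at 30 μg per lane on a 7.5% SDS gel. Anti-KPI (1:500) and IBL mouse anti-sAPPα (1:100) can share lanes in separate channels. IBL anti-sAPPβ (1:100) is another rabbit antibody, so I'll probe adjacent lanes with it separately. I need both because the two cleaved forms can migrate differently.

I'll compare the KPI signal with each IBL antibody's upper band. Their lower bands come from APP695, a splice form lacking KPI, so a match there identifies nothing.

Whatever aligns, I'll report as pooled KPI-containing APP (APP-KPI). A band matching neither upper band gets its own column. I can't tell in advance whether it would distort this comparison, so I'll analyze with and without it and report both results if the conclusion changes.

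Then there is the word "secreted". Full-length APP can carry KPI too, and it runs close to the cleaved forms. I'll probe another lane for APP's intracellular C-terminus, which the cleaved forms lack, alongside a full-length positive control. If that antibody marks the upper band, I'll quantify with the IBL antibodies instead, counting both of their bands. If it doesn't and the control works, I'll call the band mostly cleaved APP.

Even cleavage doesn't show release from cells. To enrich secreted forms, I would first try a detergent-free, high-speed supernatant and repeat the C-terminal probe.

I'll order the three extra antibodies today and hold the cohort until the pilot blot is read.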